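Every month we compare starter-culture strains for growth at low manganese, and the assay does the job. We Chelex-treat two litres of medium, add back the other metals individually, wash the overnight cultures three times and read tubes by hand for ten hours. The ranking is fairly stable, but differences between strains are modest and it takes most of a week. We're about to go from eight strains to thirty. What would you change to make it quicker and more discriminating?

Move to 96-well plates and measure each strain across a manganese gradient. Try zero, six concentrations from 3 nM to 1 µM, and a replete control. Rank by the concentration giving half-maximal growth, which separates manganese requirement from general vigour. Thirty strains fit on three plates per replicate, each with a reference strain. With one reader, incubate outside it and read hourly.

Replace the three washes with a low-manganese preculture and a hundredfold dilution. This drains internal stores, which washing can't, and should widen the differences.

Chelex one large batch, freeze aliquots, and add the other metals from a single acidified premix, keeping iron fresh. Two litres will now last many runs.

Run your current eight both ways once, checking that the zero wells are clearly limited, before switching. Try them without added iron too, since it can mask poor growth at low manganese in some bacteria. Drop it if that widens gaps that manganese closes, unless you need the ranking with iron plentiful.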